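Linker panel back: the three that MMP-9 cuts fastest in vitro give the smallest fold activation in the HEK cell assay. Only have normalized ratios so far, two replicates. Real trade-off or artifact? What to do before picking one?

My bet is higher background: HEK-293T cells make their own MMPs, which may precut the fastest linkers and shrink the ratio. That would be a real trade-off, but host cleavage varies and two replicates of ratios can't establish it. Check the raw values with and without MMP-9 first.

- High untreated signal suggests leak. Blot for precleavage, and try serum-free medium or marimastat in untreated wells. Inhibition can be partial, so remaining signal doesn't rule out cleavage. Intact protein suggests poorer masking.
- Low treated signal suggests poor expression or cuts within the payload.
- Baselines near blank make ratios unreliable.

Then run three independent MMP-9 titrations with length-matched noncleavable and unmasked controls, including an early time point, since complete digestion hides any speed advantage. Pick the linker with low background and strong activation at limiting protease, even if its cleavage rate is middling. If only the cleavable versions leak and you need a fast one, consider MMP knockout cells.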